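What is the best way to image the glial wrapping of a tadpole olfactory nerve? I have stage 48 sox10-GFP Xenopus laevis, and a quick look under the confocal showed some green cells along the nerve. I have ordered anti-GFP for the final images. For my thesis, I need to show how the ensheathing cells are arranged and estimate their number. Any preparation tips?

Best answer: Order a vimentin antibody too. Even boosted, that reporter shows only a few round cells, mostly on the outside, whose identity nobody knows. Vimentin reveals the spindle-shaped putative ensheathing cells, about 300 spread through each nerve.

After a one-hour fix, stain 300 µm horizontal slices at 1:250 for two nights at 4°C and counterstain nuclei. Image the entire thickness, confirm in cross-section that processes encircle axon bundles, and count those cells. Not every lab gets the same pattern, so check it against GFP in a few of your animals.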